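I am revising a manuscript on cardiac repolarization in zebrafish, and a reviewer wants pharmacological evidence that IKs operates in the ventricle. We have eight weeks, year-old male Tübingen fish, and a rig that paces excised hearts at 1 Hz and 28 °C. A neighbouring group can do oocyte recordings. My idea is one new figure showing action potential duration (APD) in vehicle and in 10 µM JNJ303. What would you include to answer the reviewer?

I would build the figure around chromanol 293B given during IKr block. Your proposed panel would probably show a longer action potential without answering the reviewer. Zebrafish Kv7.1/KCNE1 is a thousandfold or more less sensitive to JNJ303 than its human counterpart, and the expressed channel keeps nearly all its current at 10 µM.

For the main panel, bathe hearts in 10 µM E4031 for half an hour and record a second baseline. Without removing E4031, introduce 100 µM chromanol and take traces after 10, 20 and 30 minutes. Interleave hearts that get only E4031 and hearts that get only chromanol. If you keep JNJ303, give it the same design.

Plot prolongation at 80% repolarization as 100 × (APD80 after the test drug − APD80 just before it) / APD80 just before it, comparing equal exposure times. Chromanol's slight effect tends to be about twice as large with E4031, whereas JNJ303's stays about the same. That difference has yet to be established statistically, so describe any growth as consistent with IKs.

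In the next panel, split each waveform into APD25 and phase 3, estimated as APD80 minus APD25. Chromanol extends phase 3, and JNJ303 slows the earlier portion. JNJ303 most likely works through a target still to be identified, but timing cannot separate that from block of native channels carrying little KCNE1, so do not claim a mechanism.

For the last panel, ask your neighbours to clamp oocytes given 50 ng of zebrafish cRNA, as KCNQ1 by itself and as a 3:1 mix by weight with KCNE1. They should cover 0.01 to 100 µM of each blocker and read off inhibition at your bath concentration.

Even a negative outcome would leave IKs possible. Tell the reviewer that the data support IKs if the three panels show enhancement, a late delay and channel block. Failing that, present the APD results with no current attached.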